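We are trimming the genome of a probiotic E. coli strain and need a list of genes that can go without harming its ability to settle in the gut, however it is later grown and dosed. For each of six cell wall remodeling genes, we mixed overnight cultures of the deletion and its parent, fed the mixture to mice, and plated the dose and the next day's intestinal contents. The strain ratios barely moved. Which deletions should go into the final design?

The list depends on what those ratios measure, so start with how a recovered count arises.

Suppose N viable cells are fed, a fraction s survives the journey, and the survivors expand by a net factor g. The count is N × s × g. For mutant m and parent w, the competitive index is therefore

CI = (m/w recovered) / (m/w fed) = (s_m/s_w) × (g_m/g_w).

Cells can meet bile before they resume dividing, so s depends on their state in the flask. Some wall mutants are misshapen while growing but look normal in stationary phase. Their survival ratio could be near one after overnight culture, and if they then divide in sheltered sites, their growth ratio could be near one too. Your data would look harmless even if growing cells had a deficit of tens of fold.

Now write the equation for each starting phase and divide. If later expansion is similar, g cancels, and CI(exponential)/CI(stationary) gives the change in relative survival. You have only the denominator. Before choosing deletions, do the following.

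1. Image each mutant and the parent in both phases in the inoculum medium, comparing length, width, and branching.
2. Compete them with both strains stationary and, separately, both exponential. Time harvests from each strain's growth curve and inspect the actual doses.
3. Match handling and viable dose, calibrating by plating because shape can distort optical density.
4. Calculate each mouse's CI from its own inoculum's plated ratio. Compare log(CI) between arms and take the ratio of geometric means.
5. Compete the same mixtures in broth to reveal general costs, and measure survival after brief bile exposure in each phase.

That last check matters because early killing is only a proposed explanation, and evidence for masking is narrow. Shortlist deletions whose CIs are near one in both arms, for this model and sampling time.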